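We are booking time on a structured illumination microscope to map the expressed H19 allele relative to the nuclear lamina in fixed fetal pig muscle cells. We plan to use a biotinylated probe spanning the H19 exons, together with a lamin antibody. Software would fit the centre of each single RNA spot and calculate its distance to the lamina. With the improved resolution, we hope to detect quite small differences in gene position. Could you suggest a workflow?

Your images will record where the probe ends up, and the software will fit that position precisely whether or not a gene is there. With an exon-spanning H19 probe in this tissue, expect about three quarters of single spots to be away from both loci, some by more than 2 µm. Better resolution cannot remove that gap. Before using your booking, compare RNA and DNA in the same nuclei.

Set up slides for H19, for IGF2 as a reference that stays at its locus, and for a control pretreated with 200 µg/ml RNase for 1 h at 37 °C. One suitable procedure is to hybridize the biotinylated probe to permeabilized, undenatured, 3D-preserved cells and develop it with streptavidin–peroxidase and tyramide. Follow with 0.25% Triton X-100 in cytoskeleton buffer for 3 min at most. Denature with a differently coloured locus probe for 8 min at 75 °C, and hybridize overnight at 37 °C.

Take confocal stacks of about 50–100 nuclei and measure in 3D from each spot's centre to the closest allele's centre. With z-steps of 0.284 µm, 1 µm is a usable cutoff. Then act on what you see.

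If spots survive RNase, you cannot treat them as H19 RNA, and should sort out the probe or detection first.

If they disappear with RNase but many are distant, as I expect, abandon that signal as a tag. The closest allele need not have produced it. Try an intron-only probe through the same procedure, and adopt it if its spots are RNase-sensitive and adjoin about as often as IGF2's.

If that also fails, and imprinting is established in your material, try paternal IGF2 RNA as the tag. The unmarked copy of the IGF2/H19 region would presumably be the maternal, H19-expressing one.

Measure lamina distances from the DNA signal once a tag passes. If none does, report only the location of the RNA signal.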